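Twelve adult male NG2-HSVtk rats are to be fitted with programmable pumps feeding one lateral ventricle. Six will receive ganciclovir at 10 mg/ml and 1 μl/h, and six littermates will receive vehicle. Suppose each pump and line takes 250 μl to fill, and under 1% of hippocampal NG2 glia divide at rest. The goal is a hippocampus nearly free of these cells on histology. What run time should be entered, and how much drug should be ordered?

The order depends on the run time, so derive that first.

1. Glia disappear at a rate equal to the number present multiplied by the fraction killed per unit time. Since activated ganciclovir mainly kills dividing cells, it is tempting to fix that fraction from resting division. Doing so implies weeks of pumping and repeated refills.

2. Discard that estimate. NG2 glia divide to replace lost neighbors, so an undisturbed hippocampus does not show how many become vulnerable during treatment. Successive waves of death and division are the likely explanation for the rapid loss, though high local drug levels might also kill without division.

3. Use the known course for this regimen in these rats. Loss is around 85% and quite variable at one day, and exceeds 99% at two. The run time is therefore 48 hours.

4. Convert time to drug. A concentration of 10 mg/ml is 10 μg/μl, so each treated rat receives 10 μg/μl × 1 μl/h × 48 h = 480 μg. Six receive 2.88 mg altogether.

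5. Allow for filling. Each rat uses only 48 μl, so one fill is enough. Six fills require 6 × 0.25 ml × 10 mg/ml = 15 mg, plus your usual preparation allowance.

6. At collection, count cells carrying both NG2 and Olig2 in the infused-side hippocampus, which leaves out NG2-positive pericytes. Percent depletion is 100 × (1 − treated density ÷ vehicle density).

Is 48 hours sure to be enough? It is a workable regimen for near-complete ablation in these animals, and you should also expect substantial neuronal damage and loss. Results do differ between labs, however, so step 6 is what establishes the depletion in your hands.

Enter 48 hours, order enough for six single fills, and count this cohort before scheduling the next.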